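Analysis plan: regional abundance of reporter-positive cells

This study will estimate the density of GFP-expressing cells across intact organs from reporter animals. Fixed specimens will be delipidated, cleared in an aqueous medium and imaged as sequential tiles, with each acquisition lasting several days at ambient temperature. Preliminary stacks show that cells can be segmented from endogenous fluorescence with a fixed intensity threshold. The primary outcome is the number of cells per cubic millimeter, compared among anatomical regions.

All specimens will receive 1% (w/w) EDTP (Quadrol) in the matching medium, embedding gel and imaging bath. Otherwise, bleaching and room-temperature fading could push cells in later tiles below threshold and create false regional differences. Reducing illumination addresses only bleaching.

We will add 1 g EDTP per 99 g of medium and record refractive index and pH. Tissue will equilibrate in darkness at 25 °C, with daily changes, until transparent. It will then be embedded in 2% agarose in that medium, set at 4 °C.

Because protection is incomplete and poorly quantified over days, neighboring slices will first undergo the full schedule in treated, untreated and pH-matched untreated media. Retention will be calculated as (final intensity − final background) / (initial intensity − initial background), with baselines taken after equilibration. Fields recorded only at the two endpoints will estimate storage loss. Tissue dimensions will also be checked.

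Study scans will use minimal exposure and end with a repeat of the first tile, whose retention will be reported alongside the densities.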